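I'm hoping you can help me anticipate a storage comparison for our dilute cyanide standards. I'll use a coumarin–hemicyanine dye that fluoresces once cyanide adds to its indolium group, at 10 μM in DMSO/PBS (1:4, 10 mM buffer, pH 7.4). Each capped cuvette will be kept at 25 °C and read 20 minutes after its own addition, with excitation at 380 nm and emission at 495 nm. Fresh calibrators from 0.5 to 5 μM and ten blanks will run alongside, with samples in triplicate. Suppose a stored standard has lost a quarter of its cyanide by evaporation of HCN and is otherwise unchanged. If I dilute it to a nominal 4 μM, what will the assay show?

I'll start with what reaches the cuvette. A standard that has lost a quarter of its cyanide, diluted to a nominal 4 μM in the assay, supplies 3 μM. That sits inside the calibration range and well below the 10 μM of dye, so I don't expect saturation to hide the loss. Evaporation of HCN also leaves no product behind that could react in its place.

My first question is whether the reaction has finished at 20 minutes, or whether the dye or adduct has begun to decay. At pH 7.4 most cyanide is protonated, so addition could well be incomplete. But every cuvette is read at the same age and temperature, so a stored sample containing 3 μM follows the same time course as a fresh one containing 3 μM. Incomplete reaction or slow decay is therefore built into the calibration. Even if the signal were still rising linearly, a 30-second timing error would shift it by only about 2.5%, and it would take about five minutes to produce a change comparable to the loss. I can set that aside.

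I also wonder about further HCN escaping during the assay. The cuvettes are capped, dilute HCN stays overwhelmingly in the liquid when the headspace is small, and the calibrators get the same handling. Any remaining loss should be small and shared, so it won't materially alter the comparison.

I expect the stored standard to read about 3 μM against the fresh curve, or 75% recovery. Its blank-subtracted fluorescence at 495 nm should be about three quarters that of a fresh 4 μM standard if the response is linear, while the raw intensity will fall by somewhat less than a quarter because it includes the dye background. That 1 μM shortfall should be readily distinguishable with ordinary fluorescence precision.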